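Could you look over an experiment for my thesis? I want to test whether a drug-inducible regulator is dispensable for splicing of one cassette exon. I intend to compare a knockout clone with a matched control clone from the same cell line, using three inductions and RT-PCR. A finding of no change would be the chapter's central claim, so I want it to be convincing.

Most people would add replicates and one positive-control exon. Neither shows that the control has a normal amount of regulator, and one exon's response doesn't guarantee another's. Induced Cas9-only BCBL-1 clones, for instance, appear functional with far less ORF57 than their parent line. Check for a similar gap in yours.

First, add parental cells to every induction. Blot both clones against diluted parental lysate, with an induction marker. Measure your exon and several established targets in all three as 100 × inclusion/(inclusion + exclusion).

Should your exon be unchanged between clones, a weak control with only the parent differing from the knockout points towards dosage. Try re-expressing the regulator in the knockout at several levels up to parental. If inclusion tracks them, use a control near the parental level, or the parent itself.

A full-strength control, or three matching splicing values, calls for a compensation test. Start with acute depletion in parental cells, giving them little time to adjust.

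Claim little influence under your conditions only once the control matches the parent, established targets move and depletion leaves your exon alone.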